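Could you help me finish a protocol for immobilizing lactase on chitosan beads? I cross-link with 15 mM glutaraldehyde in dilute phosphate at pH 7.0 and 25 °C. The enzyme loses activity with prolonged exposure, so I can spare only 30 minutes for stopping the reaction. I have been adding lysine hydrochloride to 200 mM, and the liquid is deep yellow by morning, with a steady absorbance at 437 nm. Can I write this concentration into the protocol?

Measure the speed first, because a morning reading says little about your first 30 minutes. Every mole of lysine hydrochloride carries a mole of chloride, and salt appears to slow the reaction. In conditions like yours, expect color to develop fastest around 50 mM, while 200 mM may trail even 20 mM.

Make replicate bead-free mixtures with your glutaraldehyde and buffer, using pH-adjusted lysine hydrochloride at 20, 50, 100, 150 and 200 mM. Add another with 50 mM plus 150 mM NaCl. If that one slows toward the 200 mM curve, salt is contributing.

Check that the pH holds, and read baseline-corrected absorbance at 437 nm every five minutes for 30 minutes, then at one and 24 hours. Divide all readings by the late absorbance the high doses share, and pick the dose with the greatest apparent conversion at 30 minutes.

Expect roughly a quarter of the conversion to be unfinished, so wash the beads promptly. Evidence for the 50 mM figure is limited and color misses colorless adducts, so confirm your choice with a direct aldehyde assay.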